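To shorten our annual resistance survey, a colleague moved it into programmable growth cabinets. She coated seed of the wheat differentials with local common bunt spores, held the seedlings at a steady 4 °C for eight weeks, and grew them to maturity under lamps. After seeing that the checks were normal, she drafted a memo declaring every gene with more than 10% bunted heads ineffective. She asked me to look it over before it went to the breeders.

The memo should call those failures unconfirmed. Like a greenhouse test, this schedule combines prolonged cold with indoor growth, which can lift field-effective genes over 10% while the checks look normal. Evidence on which genes shift is thin, so sow all the differentials outdoors with the same spore batch, in replicated plots over two autumns. Calculate 100 × bunted heads / total heads, and reject only genes that repeatedly exceed 10% there. Provided the susceptible check reaches about 50%, keep those that fail only in cabinets, flag them, and pair them with other effective genes.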